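Fly larvae carrying inactive tetanus toxin can be less drawn to a pheromone than normal larvae, possibly through indirect toxicity. Used as the sole control for larvae silenced with active toxin, they make the total loss of attraction look small.

Similarly, bare rough plastic removes bacteria from water, probably by adhesion. Subtract that loss from the performance of a light-activated coating, which removes few in darkness, and you undercount killing. Each control does part of the treatment's job.

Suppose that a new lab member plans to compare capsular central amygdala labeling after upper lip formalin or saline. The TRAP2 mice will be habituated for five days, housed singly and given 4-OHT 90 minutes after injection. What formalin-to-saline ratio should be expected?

Expect a misleadingly low one. Saline is the active control here, since being held and injected excites this nucleus, and early 4-OHT preserves the response. Unlike the coated plastic, the formalin group shares the background, so a different subtraction won't clean up its tagged population. Timing helps: on limited evidence, saline labeling is elevated at two hours and near baseline at five, while formalin labeling persists.

1. Inject formalin or saline at 9:00, without general anesthesia.
2. Give fresh aqueous 4-OHT, 50 mg/kg intraperitoneally, at 14:00.
3. In a new setup, also test 11:00, and include a 4-OHT-only group.
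4. Adopt the delay that brings saline closest to that group while formalin stays high.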